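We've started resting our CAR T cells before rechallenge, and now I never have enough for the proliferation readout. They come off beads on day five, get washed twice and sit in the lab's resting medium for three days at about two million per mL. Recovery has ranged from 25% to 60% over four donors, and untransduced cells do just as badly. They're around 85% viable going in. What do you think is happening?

My best bet is cytokine withdrawal. Day-five blasts depend heavily on IL-2, and losing beads and cytokine together can kill many within three days. That assumes your resting medium has little or no cytokine, so check the recipe, including its serum content. The equally poor untransduced cells argue against the CAR being responsible. Adding 5 ng/mL each of IL-7 and IL-15, or 10 to 20 U/mL IL-2, should help.

Crowding comes next, since blasts at two million per mL can exhaust their medium, especially if it's turning yellow. Reseed at 0.5 to 1 million per mL. You may also be losing cells during handling, so pipette clumps apart before the magnet, spin at 300 g for eight to ten minutes and count after the last wash.

To separate these, split one donor between 0.5 and two million per mL, with and without cytokines, and count live cells at plating and daily. Rescue by cytokines indicates withdrawal, rescue by dilution indicates crowding, and a shortfall at plating indicates handling.

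Cytokines can raise background proliferation, so wash them out before rechallenge and include a no-target control, switching to IL-7 alone if background is high. If the rest must be cytokine-free, shorten it to 24 hours. Until recovery improves, rest four times as many cells as the readout needs.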